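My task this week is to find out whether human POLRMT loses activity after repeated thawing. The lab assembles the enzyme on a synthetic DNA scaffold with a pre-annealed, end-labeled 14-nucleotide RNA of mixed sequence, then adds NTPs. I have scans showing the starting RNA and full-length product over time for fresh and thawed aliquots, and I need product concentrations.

Primer choice would worry me if I were initiating at the light-strand promoter. Its three identical opening bases let a dinucleotide slip or form a dead end, so it calls for the 5′-phosphorylated +1 to +3 trimer. Here, a long RNA of mixed sequence is already paired in a fixed register, and promoter initiation never occurs. The existing RNA is fine. I'll multiply its total concentration by the fraction of each lane's counts in full-length product, then compare the time courses for fresh and thawed enzyme.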